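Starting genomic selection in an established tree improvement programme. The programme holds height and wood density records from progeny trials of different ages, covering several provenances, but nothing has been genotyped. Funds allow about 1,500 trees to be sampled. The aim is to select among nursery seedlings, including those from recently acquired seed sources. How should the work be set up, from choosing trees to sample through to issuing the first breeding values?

Build the training set around the seedlings you intend to select, because accuracy depends mostly on having measured relatives. Start by analysing the existing trials with a pedigree and spatial model. Then sample roughly 60 to 80 families of 15 to 20 trees across sites and provenances, favouring relatives of current parents and trees with both traits recorded. Include poor performers as well as good ones.

Reserve about 200 to 300 samples for parents and the new seed sources, and confirm that genotyping nursery candidates has its own budget. Use an existing SNP array if the species has one, or otherwise sequence capture or GBS, aiming for at least 10,000 to 20,000 useful markers. Pilot the DNA extraction, using cambium where foliage is out of reach, and correct pedigree errors from the markers.

Fit single-step GBLUP, which keeps the ungenotyped trees contributing, with provenances as genetic groups. Allow separate trial variances, and treat young and older heights as correlated traits. Validate by withholding whole families for established material and whole provenances for new sources, comparing against pedigree predictions. Fixed provenance groups can absorb genetic signal that helps rank seedlings within an untested source. They don't always hurt, so compare accuracy within each withheld provenance with and without them, retaining the trial effects, before choosing the model for new sources.

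Issue the first breeding values with reliabilities, combining height and density in an index, since they can be unfavourably correlated, and limiting coancestry. Expect weak predictions for unrelated new sources. Mark those as provisional, avoid culling heavily on them, and plant trials now with linking families from the existing programme.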